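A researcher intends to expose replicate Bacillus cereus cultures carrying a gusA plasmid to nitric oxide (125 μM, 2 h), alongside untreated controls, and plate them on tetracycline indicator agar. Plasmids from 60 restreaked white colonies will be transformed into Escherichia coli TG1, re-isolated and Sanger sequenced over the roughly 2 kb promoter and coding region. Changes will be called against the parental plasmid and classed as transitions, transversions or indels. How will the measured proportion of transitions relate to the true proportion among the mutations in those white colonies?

The detail that stands out is that the plasmids are copied in E. coli before being read. Any mutation arising there would be scored as though it had occurred in B. cereus, so it is worth estimating how often that could happen.

TG1 has functional proofreading and mismatch repair, giving roughly 10⁻¹⁰ to 10⁻⁹ mutations per base pair per replication. Across 2 kb, that is about one in a million per copy. Even allowing some 30 generations, only a few plasmid molecules in 100,000 would acquire a change in the sequenced region.

Sanger sequencing also reports the consensus of the plasmid population. A new variant would need to make up roughly a fifth of the molecules to be noticed, so it would have to arise in the first few replications after transformation. Across all 60 clones, the expected number of such events is roughly one in a thousand or less. By contrast, each white colony was chosen because it had already lost GusA activity in B. cereus, and its mutation will be present in essentially every molecule sequenced. Unrepaired nitric oxide lesions will not carry over either, since growth and restreaking will have removed them or fixed them as mutations long before plasmid isolation.

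The passage through E. coli is therefore negligible, and the measured proportion of transitions should match the true proportion among the mutations in those white colonies, with no appreciable bias in either direction. It can be reported directly as transitions divided by all mutations called. If it is used to estimate the proportion among white colonies more generally, about 60 independent mutations give a 95% margin of roughly 13 percentage points either way for a value near one half.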